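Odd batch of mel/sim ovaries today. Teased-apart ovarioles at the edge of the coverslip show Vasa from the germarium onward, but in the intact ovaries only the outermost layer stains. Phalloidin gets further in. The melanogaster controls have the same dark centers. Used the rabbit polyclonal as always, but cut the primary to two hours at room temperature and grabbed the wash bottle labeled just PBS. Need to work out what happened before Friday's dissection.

This looks like poor antibody penetration, most likely from washing in PBS without detergent, made worse by the short primary. The controls have the same dark centers, so it isn't a hybrid phenotype. Teased ovarioles stain from the germarium onward, so the antibody works, and phalloidin gets further because it is much smaller.

For Friday, I'll make and label fresh PBS with 0.3% Triton X-100. I'll tease the ovaries apart to open the sheath, fix for 20 minutes in 4% formaldehyde, permeabilize for 30 minutes and block for an hour. The primary goes back to overnight at 4°C with rocking, followed by three 15-minute washes and two hours in secondary, with Triton throughout.

If there is spare fixed tissue, I can separate the causes beforehand by comparing PBS with Triton, each with a two-hour and an overnight primary. Otherwise, restoring both is enough. If the centers stay dark, I'll separate the ovarioles fully and extend the primary to 48 hours. Should DAPI also fade with depth, I'll suspect the thickness of the mount and image flatter preparations.

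I won't score any dark germaria in today's intact ovaries as empty. Those samples may be recoverable if I float off the coverslips, tease them apart, permeabilize and repeat both antibodies.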